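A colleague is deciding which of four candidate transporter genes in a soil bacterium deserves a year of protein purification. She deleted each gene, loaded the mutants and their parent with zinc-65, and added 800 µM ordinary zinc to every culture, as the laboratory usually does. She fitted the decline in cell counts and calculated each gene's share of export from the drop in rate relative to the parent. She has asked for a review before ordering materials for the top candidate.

The ranking is not yet safe to use. One shared concentration looks fair, but it may be mild for the parent and near the inhibitory limit for a mutant. That mutant can fill with unlabeled zinc, which dilutes its tracer and may inhibit its remaining exporters. Its rate then falls for reasons beyond the missing protein, exaggerating that gene's share.

She should measure the growth IC50 of all five strains, then repeat the chase at several doses starting near a tenth of each value. A common dose that the most sensitive strain tolerates, still in large excess over the tracer, gives the most direct comparison.

Every chase needs total cellular zinc measured by ICP-MS before and after. She should fit C(t) = C0 × exp(−kt), compare k and retained fraction with unchased controls, and exclude doses where loss slows as total zinc soars.

Even then, tracer flux equals total flux times the labeled fraction of the exportable pool, so the shares are approximate. Evidence for this distortion is limited, and she can check it by seeing whether her ranking survives the lower doses.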